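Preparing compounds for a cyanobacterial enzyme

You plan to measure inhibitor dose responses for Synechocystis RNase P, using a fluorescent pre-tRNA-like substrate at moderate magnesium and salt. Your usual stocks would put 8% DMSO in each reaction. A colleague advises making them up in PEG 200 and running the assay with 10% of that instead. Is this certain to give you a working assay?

No, but it is worth testing. It does work for dose responses with Thermotoga maritima holoenzyme and a pre-tRNA mimic, on the evidence of use alone, without head-to-head rate measurements.

Leaving 8% DMSO unchecked risks a slowed reaction that DMSO-only controls will disguise. The Thermotoga enzyme accepts 30% with a minihelix in high Mg²⁺ and salt, but hands-on experience gives only about 2% with the mimic at lower ion concentrations. Some other RNase P assays suffer at 1%, so find out what yours accepts.

1. Omit inhibitors and run triplicates with 8% DMSO, 10% PEG 200 and neither.
2. Convert fluorescence to product using uncut and fully cut substrate in each mixture.
3. Confirm clear cleavage without solvent, and compare the other initial rates with that one.

If DMSO costs no activity, keep your usual stocks. If it repeatedly slows cleavage, follow your colleague's advice, provided PEG 200 maintains the rate and dissolves your compounds, and keep solvent-free wells alongside. If neither is suitable, concentrate the stocks and reduce DMSO until the rate recovers.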